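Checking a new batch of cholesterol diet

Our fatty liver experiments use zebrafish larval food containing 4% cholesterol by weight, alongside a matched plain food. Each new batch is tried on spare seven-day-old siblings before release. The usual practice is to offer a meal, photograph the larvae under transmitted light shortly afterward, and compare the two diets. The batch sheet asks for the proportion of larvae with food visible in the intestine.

Image shortly after the meal, as usual. Prompt scoring causes trouble when the readout is liver opacity, which takes about 48 hours without food to show in nearly all responders. This sheet asks about food in the intestine. That is visible as soon as it has been swallowed, and a fast would remove the very thing being counted.

1. Divide siblings between two dishes at equal density. Using one clutch keeps differences in age and background from being mistaken for differences between foods.
2. Run the check at the first meal of the day, in clean water. This reduces the chance of counting material eaten earlier.
3. Offer equal weights of the cholesterol food and the plain food for the same period, such as one hour. Both groups need the same opportunity to eat.
4. Rinse the larvae into clean water. Loose particles lying over the body can resemble gut contents.
5. Anesthetize and image them promptly, alternating between dishes. Food keeps moving through the gut, so a delay affecting only one group would bias the comparison.
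6. Lay each larva on its side and keep the lighting, exposure and white balance unchanged. Consistent views make small amounts of food easier to recognize.
7. For each diet, divide the number with food in the intestine by the number examined. Enter both counts, so that readers can judge how much weight the proportion deserves.
8. If noticeably fewer larvae take the cholesterol food, inspect it for clumps and oversized particles, then repeat the check. If both foods are taken poorly, look at larval health and water conditions as well.

Release the batch if the two foods are accepted similarly. This check establishes only that larvae eat the diet, so clear livers in these pictures are no reason to reject it.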